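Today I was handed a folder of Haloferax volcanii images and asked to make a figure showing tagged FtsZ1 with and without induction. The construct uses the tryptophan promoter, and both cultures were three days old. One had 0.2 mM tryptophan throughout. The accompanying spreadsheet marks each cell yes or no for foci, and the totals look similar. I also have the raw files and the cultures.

I can't infer similar expression from those totals, since leakage alone makes spots. After checking that exposures match and nothing saturates, I'll measure spot counts, sizes and background-corrected brightness. I expect multiple small uninduced spots at about a tenth the brightness of a single induced focus, though that estimate comes from only one fusion. They will need an extra, labelled, rescaled panel.

I also need regrowth images at 0, 6, 12 and 18 hours. If the dim spots clear by about twelve while bright foci stay, I'll describe the latter as probable aggregates and recommend weaker induction.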